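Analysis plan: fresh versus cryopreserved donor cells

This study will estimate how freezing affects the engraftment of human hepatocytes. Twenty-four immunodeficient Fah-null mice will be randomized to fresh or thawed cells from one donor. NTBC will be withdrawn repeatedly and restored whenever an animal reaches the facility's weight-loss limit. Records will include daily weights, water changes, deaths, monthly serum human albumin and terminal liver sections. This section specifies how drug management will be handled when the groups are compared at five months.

The customary choice is to accept weight-guided rescue as routine husbandry and compare the groups as randomized. We considered whether that rule could rescue animals too late, leaving few survivors to analyze. That problem arises in Fah-null rats, where liver failure comes quickly and weight is an unreliable warning. A rat study would require preset, colony-calibrated cycles, such as 0.2 mg/L for seven days followed by 5 mg/L for four. Our hosts are mice, which tolerate withdrawal for weeks and can be managed by weight. We will therefore retain the facility's rule in both arms.

The primary outcome will be log-transformed human albumin at five months, compared by Welch's t-test and reported as a ratio of geometric means with a 95% confidence interval. The secondary outcome will be the human-marker-positive fraction of whole sections from three lobes, averaged within each mouse. Days off NTBC, early rescues, deaths and humane removals will be tabulated by arm, so that readers can judge whether selection and losses were comparable.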